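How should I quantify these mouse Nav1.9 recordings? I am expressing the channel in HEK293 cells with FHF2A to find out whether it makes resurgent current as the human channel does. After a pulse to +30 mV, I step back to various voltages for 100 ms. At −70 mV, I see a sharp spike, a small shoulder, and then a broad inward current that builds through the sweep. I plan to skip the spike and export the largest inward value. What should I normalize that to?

Use the peak transient current, but move your cursors first, because the shoulder is your likely signal. FHF-mediated resurgent current in Nav1.9 peaks about 2 ms after repolarization and decays with a time constant near 8 ms at −70 mV. The broad current needs no FHF and is probably window current, from channels recovering and reopening where activation and availability overlap. Your export could therefore report resurgence in a cell that has none.

1. Hold at −120 mV, pulse to +30 mV for 20 ms, and repolarize for 100 ms to voltages from +10 to −100 mV in 5 mV steps.
2. Do the same without FHF, or with a B-type FHF. Overlay normalized traces and find the early hump missing from controls.
3. Fix your cursors after the control tail has mostly decayed and before the broad current develops. A 4 ms start loses about a fifth of the peak at −70 mV, so go earlier if you can.
4. Divide the largest leak-subtracted inward current between the cursors by the peak transient current near −30 mV, and multiply by 100. Do not subtract the end-of-sweep current, since much of it arose after the hump.
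5. Lengthen repolarization to 1 s to confirm that the hump decays while the broad current stays.
6. Report the final current separately, comparing its voltage dependence with activation(V) × availability(V) × (V − Erev). Use curves from the same condition, since A-type FHFs can shift availability by about +10 mV.

For a positive control, put 1 mM A-type FHF N-terminal peptide in the pipette. The usual 200 µM Navβ4 peptide does not work on wild-type human Nav1.9. These numbers apply to the human channel in HEK293 cells at room temperature with internal fluoride, so let your own overlays set the timing for mouse.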